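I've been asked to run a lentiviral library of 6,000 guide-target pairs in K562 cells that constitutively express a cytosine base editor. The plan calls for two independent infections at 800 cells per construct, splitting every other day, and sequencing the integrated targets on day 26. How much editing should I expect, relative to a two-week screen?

That is a lot of generations between making a change and counting it. If making the change costs a cell anything, those that escape the cost multiply faster, and I end up measuring their descendants. I'm reminded of mutant hamster cells that lack a surface sugar: sugar-making cells, of unknown origin, can take over the stock within weeks.

My escapers would be cells with little editor activity. No edit has to revert for the edited fraction to shrink, and I'd be marking good guides as mediocre. In K562, editing can indeed fall, and replicates diverge, from about three weeks despite high coverage. Toxicity is plausible but unproven. So day 26 may well read lower and noisier, by an amount I'll have to measure.

I'll put the main harvests on days 10, 14 and 17, and also sample days 3, 6, 21 and 27. Once I've confirmed which consecutive days have near-maximal editing and agreeing replicates, I'll pool their reads within each replicate.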